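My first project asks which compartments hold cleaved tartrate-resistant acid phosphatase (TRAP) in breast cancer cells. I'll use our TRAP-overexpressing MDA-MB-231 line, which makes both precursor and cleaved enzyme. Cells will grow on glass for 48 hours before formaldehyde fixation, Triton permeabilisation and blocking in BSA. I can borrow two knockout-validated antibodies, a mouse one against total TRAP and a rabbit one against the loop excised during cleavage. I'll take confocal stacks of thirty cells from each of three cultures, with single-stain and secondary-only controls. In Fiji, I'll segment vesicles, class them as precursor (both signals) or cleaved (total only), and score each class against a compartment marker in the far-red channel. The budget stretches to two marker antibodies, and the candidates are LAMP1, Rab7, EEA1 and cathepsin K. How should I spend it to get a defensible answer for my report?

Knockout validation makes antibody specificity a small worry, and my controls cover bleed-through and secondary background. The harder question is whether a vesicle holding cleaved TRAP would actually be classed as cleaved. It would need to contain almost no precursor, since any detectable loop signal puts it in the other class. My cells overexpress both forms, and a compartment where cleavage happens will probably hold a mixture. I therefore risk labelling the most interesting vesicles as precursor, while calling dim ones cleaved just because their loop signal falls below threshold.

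There is also more than one way to lose an epitope. Has the loop been removed, or can the antibody simply not reach it? Fixation can preserve folds and binding partners that a blot strips away, and these may differ between compartments. Masked precursor could therefore mimic even a relative enrichment of cleaved enzyme. Knockout cells cannot test this, because they have no precursor to hide.

The two explanations predict different results in cells that make precursor without detectably cleaving it. I will screen parental and mock-transfected cells by reducing blot for that property, then put them through the same staining as my overexpressing line. Total-only vesicles in that control would mean the mismatch cannot identify cleaved TRAP, while their absence would support my interpretation.

I will buy EEA1 and LAMP1 from a third host species to distinguish early endosomes from late endosomes and lysosomes. Unless the control supports more, I will report only which compartments hold TRAP without an accessible loop.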